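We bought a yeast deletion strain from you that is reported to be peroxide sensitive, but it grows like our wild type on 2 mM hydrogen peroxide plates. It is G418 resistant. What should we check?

Check the assay first, because the likeliest explanation is that the cells are getting too little peroxide. It decays in the bottle, in hot agar and during plate storage. Use a fresh stock, add it to agar cooled to about 50 °C, keep the plates dark and use them within a day. Try 0, 1, 2, 3, 4 and 6 mM, since the useful dose varies with medium and background. For 2 mM, add about 20 µL of 30% stock per 100 mL.

Dense or stationary cells can also hide sensitivity. Grow both strains to an OD600 of about 0.5, match their densities, spot tenfold dilutions and score after two to three days at 30 °C. Use the matching parent as your wild type, and include a known sensitive strain such as yap1Δ if available.

Meanwhile, confirm the strain's identity, because G418 resistance shows only that the marker is present. Test a few single colonies by PCR for both cassette junctions and for loss of the coding sequence, with wild type as a control.

If a junction is missing or the gene remains, send us the gel image and order details so that we can look into a replacement. If the deletion is correct but both strains fail at the same dose, retest from the original stock under the published conditions, as a suppressor or background difference may be responsible.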